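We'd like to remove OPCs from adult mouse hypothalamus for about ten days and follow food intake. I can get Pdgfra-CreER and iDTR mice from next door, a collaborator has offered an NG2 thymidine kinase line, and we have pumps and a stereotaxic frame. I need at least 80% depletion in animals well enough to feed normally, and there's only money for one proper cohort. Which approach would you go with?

I'd use your pumps to infuse cytarabine (AraC) into the third ventricle of wild-type mice. It has been used to clear hypothalamic OPCs, needs no breeding, and continuous delivery suppresses the repopulation that would otherwise spoil a ten-day window.

Start with 2% AraC in sterile saline or aCSF in a 14-day pump at 0.25 to 0.5 µl/h, with the cannula on the midline about 1.6 mm behind bregma and 5.3 mm below the skull. Depletion takes several days and falls off away from the ventricle, so you may need a pump exchange to get ten fully depleted days. Before committing the cohort, pilot six mice and count PDGFRα/Olig2 cells in your target nuclei at days 4 and 14. Proceed only if you reach 80% in healthy animals.

For the main cohort, allow 10 to 12 per group against vehicle pumps, adjusted for your intake variability. Acclimatise them to single housing, record a week of baseline, and weigh mice and food daily. Implanting the cannula a week early with a saline-filled line, then attaching the pump, helps separate surgical anorexia from the effect of depletion.

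The catch is that AraC also hits other dividing cells, including microglia and tanycytes, so stain for Iba1 and vimentin and be cautious about attributing everything to OPCs. The TK line with ventricular ganciclovir is more selective and would be my fallback, or my first choice if your collaborator can already show 80% hypothalamic loss in healthy mice. It can still affect dividing pericytes. Although few OPCs divide at rest, high-dose infusion can clear nearly all of them from rat hippocampus in about two days, probably because survivors divide to fill the gaps and become vulnerable. That varies between labs and may not carry over to mouse hypothalamus, so count at day 2 if you pilot it. Check NeuN too, since ablation can bring neuronal loss that would confound feeding.

I wouldn't spend your only cohort on Pdgfra-CreER with iDTR. Systemic toxin also targets peripheral PDGFRα cells and risks sick mice, tamoxifen disturbs feeding, and unrecombined OPCs quickly refill the gaps. Local toxin is better suited to a brief, focal ablation.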